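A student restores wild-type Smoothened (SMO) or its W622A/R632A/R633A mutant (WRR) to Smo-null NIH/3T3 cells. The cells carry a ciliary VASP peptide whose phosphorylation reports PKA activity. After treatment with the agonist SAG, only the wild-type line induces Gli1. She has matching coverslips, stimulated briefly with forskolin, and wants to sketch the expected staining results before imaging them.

**What should she predict for WRR?**
She should predict low phospho-VASP. WRR can suppress this reporter without activating transcription, so predicting from Gli1 could miss by the entire gap between null and rescued cells.

**Which mutant would show weakened suppression?**
A635S should, though perhaps without reaching the null level. It is designed to turn SMO's PKA pseudosubstrate into a substrate.

**How should she check?**
Because findings differ between laboratories, she should measure phospho-VASP and Gli1 separately in null, wild-type, WRR and A635S cells with matched ciliary SMO in the expressing lines.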